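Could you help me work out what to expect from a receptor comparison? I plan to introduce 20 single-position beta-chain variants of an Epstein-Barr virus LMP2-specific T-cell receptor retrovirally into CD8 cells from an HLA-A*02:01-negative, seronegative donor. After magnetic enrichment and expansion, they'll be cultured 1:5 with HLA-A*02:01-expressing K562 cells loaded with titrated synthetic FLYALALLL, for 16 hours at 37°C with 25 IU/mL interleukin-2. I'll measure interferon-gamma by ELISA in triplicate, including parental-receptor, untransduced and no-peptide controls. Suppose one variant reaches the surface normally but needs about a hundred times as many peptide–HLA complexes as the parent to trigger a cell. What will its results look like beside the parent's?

Let's imagine we wrongly declared this variant as good as the parent, with every control clean. Working backwards, we reach peptide loading, which can put far more complexes on K562 cells than natural processing would. At high doses both receptors could exceed threshold and look alike. That would mislead us if we tested only one dose, but we are titrating, so the difference should emerge as the peptide runs out.

Could the titration itself deceive us? FLYALALLL is very hydrophobic, so adsorption or carryover could distort nominal concentrations. With a DMSO stock, fresh tips and one dilution series shared between receptors, that is unlikely to erase a hundredfold gap.

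So we expect the variant's interferon-gamma curve to sit roughly two logs to the right of the parent's, provided loading is about proportional to concentration. At low doses the parent responds while the variant stays at background. At high doses the variant may approach the parent's plateau, although if HLA loading saturates first, we'll see a larger shift and a lower maximum. Untransduced and no-peptide wells should stay low. We should compare half-maximal doses across a wide range, and use LMP2-expressing targets before claiming that the variant recognises naturally presented antigen.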